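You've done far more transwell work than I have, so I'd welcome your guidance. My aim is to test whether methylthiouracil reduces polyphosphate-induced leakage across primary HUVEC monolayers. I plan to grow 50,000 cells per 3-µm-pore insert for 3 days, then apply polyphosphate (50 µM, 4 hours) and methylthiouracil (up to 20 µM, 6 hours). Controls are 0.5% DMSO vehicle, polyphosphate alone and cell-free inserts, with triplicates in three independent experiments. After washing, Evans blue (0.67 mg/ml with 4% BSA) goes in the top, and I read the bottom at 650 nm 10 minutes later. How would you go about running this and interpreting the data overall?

The assay measures how much albumin-bound dye crosses the monolayer. Evans blue at 0.67 mg/ml is about 0.7 mM and 4% BSA is about 0.6 mM, so with several binding sites per albumin, little dye is free. Ten minutes should give an early measure of flux, with cell-free inserts showing the upper limit.

One concern is that methylthiouracil might injure the cells. However, dying or retracting endothelial cells open gaps and increase leakage, so toxicity would tend to conceal protection. Mimicking protection would require suppressing the response to polyphosphate while leaving the sheet intact. Substantial toxicity is also unlikely at 20 µM for six hours. Drug-only inserts and a parallel viability reading would document this.

Another is that HUVECs can migrate through 3-µm pores and settle underneath. Over three days this may alter baseline permeability, but all groups share that history. It would matter only if the polyphosphate response became too small to resolve, which the controls will show.

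The plan can therefore be run as described. Confirm confluence, keep DMSO at 0.5% in every group, and give polyphosphate-only inserts the same timing and medium changes, so that spontaneous recovery is matched. Wash gently with warm buffer containing calcium and magnesium, level the fluids across the membrane, stagger additions to keep each interval at ten minutes, and mix the lower chamber before sampling. Convert blank-corrected absorbance using an Evans blue-BSA curve.

Vehicle monolayers should leak far less than bare inserts, and polyphosphate should raise leakage clearly while staying below that ceiling. For each experiment, calculate percentage protection as 100 times the polyphosphate-only value minus the treated value, divided by the polyphosphate-only value minus vehicle. A dose-dependent fall towards vehicle means methylthiouracil reduces polyphosphate-induced leakage. If it is added after polyphosphate, that indicates barrier recovery, whereas adding it first tests prevention.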